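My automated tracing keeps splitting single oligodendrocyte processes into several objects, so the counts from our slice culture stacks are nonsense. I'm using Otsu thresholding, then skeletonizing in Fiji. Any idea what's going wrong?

Otsu is probably setting the threshold too high. Bright cell bodies pull the cutoff up, so dim stretches of process vanish before skeletonization. Overlay the mask on the raw stack and inspect a few breaks.

1. If signal is visible in the gaps, change the segmentation. Subtract background with a rolling ball larger than a soma, apply a 3D Gaussian blur of about one pixel, and run Tubeness with sigma near the process radius. Then use hysteresis thresholding (3D ImageJ Suite), starting with the high cutoff near Otsu's value for the filtered image and the low one at half that.
2. If breaks occur where processes change planes, check your 3D handling. Use the whole stack histogram, Skeletonize (2D/3D) and Analyze Skeleton, because ordinary Skeletonize and Analyze Particles work slice by slice.
3. If the raw signal has gaps too, try z steps around 0.5 µm or less at high NA and more averaging. MBP staining often misses connecting processes, so a cell-filling reporter works better. Pronounced beading can mean real degeneration.

A one-voxel 3D closing can bridge remaining gaps, but check that it doesn't fuse neighbors. Validate against five to ten cells traced in SNT, then freeze the settings. If splitting persists, train an ilastik pixel classifier. For cell numbers, count somata instead of skeletons.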